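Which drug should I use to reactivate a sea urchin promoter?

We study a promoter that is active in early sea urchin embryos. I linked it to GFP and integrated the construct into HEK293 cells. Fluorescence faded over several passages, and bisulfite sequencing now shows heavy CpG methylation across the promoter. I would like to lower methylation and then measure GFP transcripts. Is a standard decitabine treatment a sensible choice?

Go ahead with decitabine, using an ordinary dose range for your line. Try 0.1, 0.5 and 1 µM for about three days, alongside a matched solvent control. Replace the drug daily because it breaks down in medium, and keep the cultures subconfluent, since it must enter replicating DNA to trap methyltransferases. Check viability, repeat your bisulfite assay, and measure GFP transcripts by RT-qPCR from the same cultures.

Drug choice becomes difficult when you treat invertebrate embryos themselves. There, cytidine analogs can arrest cleavage or derail development while removing little methylation, and success in one species is a poor guide to the next. That work calls for a pilot comparing several compounds, including zebularine and GSK-3484862.

Your promoter comes from an urchin, but it sits in HEK293 cells. The enzymes that activate the drug and maintain the methylation are human, and decitabine is well established in this setting. You can reasonably expect substantial demethylation without screening other inhibitors. Whether that is enough to restore transcription is what your qPCR will tell you.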